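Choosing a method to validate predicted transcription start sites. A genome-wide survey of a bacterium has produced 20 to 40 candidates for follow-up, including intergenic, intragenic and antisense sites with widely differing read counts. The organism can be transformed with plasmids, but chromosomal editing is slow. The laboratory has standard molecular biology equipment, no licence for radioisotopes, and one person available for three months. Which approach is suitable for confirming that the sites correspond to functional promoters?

Use plasmid transcriptional reporter fusions, which test promoter function directly and are manageable for 40 candidates in three months.

Clone about 200 bp upstream through 20 bp downstream of each site, in the predicted orientation, into a low-copy, terminator-insulated lacZ vector. Luciferase is better if weak candidates dominate. Assay three transformants each under the survey conditions, alongside a known promoter and a promoter-free insert. For representative positives, especially intragenic and antisense ones, mutate the predicted -10 element to tie activity to that site. Do the same for important candidates reading near or below the negative control. Each insert can shift the background, so its own point mutant is the proper baseline, and a reproducible drop shows activity.

Add 5' RACE for five to ten key or unresolved sites, using a protocol that distinguishes primary from processed ends. Fluorescent primer extension is an alternative for abundant transcripts. Treat the remaining background-level fusions as unconfirmed, since they may be weakly active or need chromosomal context.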